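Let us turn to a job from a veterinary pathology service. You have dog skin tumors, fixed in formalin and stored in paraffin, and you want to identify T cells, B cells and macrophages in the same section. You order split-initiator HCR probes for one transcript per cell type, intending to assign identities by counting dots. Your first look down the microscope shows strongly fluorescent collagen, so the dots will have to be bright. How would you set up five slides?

Most of you would amplify overnight at the standard 60 nM. That buys brightness, but it can also give you signal where there is no transcript, probably from surplus hairpins lodging in tissue or assembling on their own. A tumor cell then gets scored as a lymphocyte. Cut the time, and your real dots fade too. Remember that you have a second dial, which is concentration. Leave the reaction overnight and turn each hairpin down to 6 nM.

Multiply the concentration you want by the final volume, and divide by the stock concentration. For 500 µL from 3 µM stocks, you get 1 µL apiece. Three targets mean six hairpins, so you need 494 µL of amplification buffer.

Give each hairpin its own tube, 90 seconds at 95 °C, and half an hour cooling in the dark at room temperature. Soak your sections in amplification buffer while you wait. Now mix, put 100 µL on each slide, add coverslips, and leave them dark at room temperature for 12 to 16 hours. Four washes follow, lasting 5, 15, 15 and 5 minutes, in 5× SSC containing 0.1% Tween 20. Counterstain the nuclei, apply an autofluorescence quencher, and mount.

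At the microscope, record a channel with no dye in it, and discard cells that light up there. Count dots within enlarged nuclear boundaries, draw each threshold at the upper tail of the counts, and go back to the pictures. Do the shapes fit? Are T and B markers mostly in different cells?

Now, support for 6 nM comes from a single laboratory, and the gain has not been quantified. Before committing your tumors, try 6, 20 and 60 nM on neighboring sections, with and without probes, plus a hairpin-free section for autofluorescence. Keep the lowest level that still finds known positive cells.

Finally, this recipe is unvalidated for absolute molecule numbers. For those, also try 45 to 90 minutes at 60 nM, and use integrated intensity if dots still overlap.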